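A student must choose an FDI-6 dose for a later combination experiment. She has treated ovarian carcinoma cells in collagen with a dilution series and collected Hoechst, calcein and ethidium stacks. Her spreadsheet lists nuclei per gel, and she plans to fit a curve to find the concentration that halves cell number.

Treated cells can remain present without showing either a Hoechst-visible nucleus or ethidium staining.

1. How could this mislead her fit? If half the cells lose nuclear signal, an unchanged population appears halved. Separately counted fragments push the other way.

2. What should she fit instead? She should count calcein bodies without requiring nuclei, add ethidium-positive dead cells, and fit those totals after checking them against blinded manual counts.

3. What belongs beside the curve? After assigning DNA pieces to bodies, she should plot the fractions of all cells with undetectable and with fragmented nuclei at every dose.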